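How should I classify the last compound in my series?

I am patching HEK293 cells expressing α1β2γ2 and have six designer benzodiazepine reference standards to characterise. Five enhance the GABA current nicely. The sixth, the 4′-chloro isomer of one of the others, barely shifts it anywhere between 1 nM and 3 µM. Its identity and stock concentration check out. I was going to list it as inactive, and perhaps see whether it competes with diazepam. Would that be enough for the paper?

Before listing it, rerun its full curve with and without 3 µM flumazenil. It may be enhancing the current at the classical site and reducing it at another, which is especially plausible for a 4′-halogenated compound. Flumazenil removes the enhancement, and the inhibition left over could take away something like a third of the current. Your diazepam experiment could mistake that inhibition for antagonism.

1. Cover 1–3000 nM in both conditions. For your five potentiators, test flumazenil around EC50 and EC80, extending to complete curves if any effect persists.
2. Work at about EC10 GABA and pre-apply both drugs. Show that flumazenil wipes out diazepam potentiation, and patch a new cell whenever a compound will not wash off.
3. Compute A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). Note that B has its own baseline. Divide each by the corresponding time-matched control ratio to remove rundown.
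4. Do four or more independent experiments. Call it inhibition only if it grows with concentration and the confidence interval of the plateau excludes 1.

Then read the curves as a pair.

| A | B | Interpretation |
|---|---|---|
| **Flat** | **Falls** | **There is no net modulation alone, but flumazenil unmasks inhibition, consistent with opposing actions.** |
| Flat | Flat | No modulation is detectable under these conditions. Now use diazepam competition to look for silent binding. |
| Rises | Flat | Potentiation relies on the classical site. |
| Rises | Rises | The compound outcompetes flumazenil or also acts elsewhere. Extra flumazenil should suppress the former. |
| Falls | Falls similarly | Inhibition does not involve the classical site. |

Don't assume the answer from the chlorine, since some flat compounds really stay flat. Support for masking is still narrow, and neither the inhibitory site nor the significance for people is known. A useful cross-check is a receptor with its benzodiazepine site disabled, which your compound should then inhibit unaided.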